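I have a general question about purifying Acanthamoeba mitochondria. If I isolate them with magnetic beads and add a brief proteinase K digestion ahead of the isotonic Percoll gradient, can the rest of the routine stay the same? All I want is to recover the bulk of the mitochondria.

Your collection point needs to move. Bead-purified Acanthamoeba mitochondria run one step denser after brief proteinase K digestion, so drawing from the familiar 25%/35% boundary misses the main band. Looking higher because they have lost protein misses it too. Build the gradient with 50% Percoll beneath the 35% and 25% layers, and spot the band before you withdraw anything. Sitting low is no reason to reject it, as both membranes look intact under the electron microscope. Expect it at 35%/50% and harvest about 2 mL.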